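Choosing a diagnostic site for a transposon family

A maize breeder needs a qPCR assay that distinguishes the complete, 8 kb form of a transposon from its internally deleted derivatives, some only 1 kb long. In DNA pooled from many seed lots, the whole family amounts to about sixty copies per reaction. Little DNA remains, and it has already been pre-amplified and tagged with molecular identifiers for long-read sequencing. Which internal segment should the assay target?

The customary first move is size fractionation, justified by compounding guessed per-cycle efficiencies. That calculation greatly exaggerates short-product takeover in purified PCR rounds, and fractionating can lose the very derivatives the assay must exclude. Instead, run four ten-cycle long-range rounds with ten-minute extensions. Between rounds, clean with 1.0× beads, elute in 30 µl, and carry 10 µl into fresh mix. Expect full-length products alongside short ones, but pilot this, since the evidence comes from human DNA. After sequencing, choose a segment present in complete elements and absent from the recovered derivatives.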